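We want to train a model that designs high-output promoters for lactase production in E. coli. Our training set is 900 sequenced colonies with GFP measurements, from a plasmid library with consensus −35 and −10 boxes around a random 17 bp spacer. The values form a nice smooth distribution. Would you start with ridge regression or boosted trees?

Check whether cloning filtered your training set before fitting either model. Such libraries can lose most variants, even with weak translation, so a model may learn a false ceiling and favor motifs that dampen transcription.

Assemble your library alongside 15 bp spacer and promoterless versions, in replicate, with equal DNA and the same competent cells. Divide its colony yield by each control's, and compare motif frequencies using several dozen clones per control. If both measures match, start with ridge regression. If yield drops or composition shifts, restrict the model's claims to promoters recoverable in this construct.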